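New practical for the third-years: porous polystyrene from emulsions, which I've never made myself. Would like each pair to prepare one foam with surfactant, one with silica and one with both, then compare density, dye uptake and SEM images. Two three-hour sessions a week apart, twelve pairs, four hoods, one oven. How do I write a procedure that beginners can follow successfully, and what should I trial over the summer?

Use one recipe throughout: 4 mL styrene, 1 mL divinylbenzene and 50 mg AIBN, with 15 mL of 1% calcium chloride added in 1 mL portions, vortexing or shaking between additions. Stabilize with 0.8 g Span 80, 0.15 g hydrophobic silica, or that silica followed by 0.2 g Span after emulsification.

Capped 50 mL polypropylene tubes suit three pairs per hood and one oven. Include a photograph of the target mayonnaise texture. Have a technician cure at 65 °C for 24 hours with ventilation, then slice, wash in ethanol and dry between sessions.

Over the summer, trial the silica grade first, since wettability decides success, then the mixed formulation, which can separate if Span goes in first or stay closed if it goes in last. Also try adding it, diluted in styrene, before the last 5 mL of water creates fresh interface. The best timing varies, so compare dye uptake. Expect silica alone to give closed pores and little dye uptake. Finally, have a novice test your handout, and keep spare foams and SEM images.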